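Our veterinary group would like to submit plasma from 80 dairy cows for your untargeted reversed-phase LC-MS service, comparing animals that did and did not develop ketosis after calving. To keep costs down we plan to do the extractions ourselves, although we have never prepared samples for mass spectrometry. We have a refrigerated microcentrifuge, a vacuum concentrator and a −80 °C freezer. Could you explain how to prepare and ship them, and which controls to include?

I'd use a cold methanol extraction and ship the extracts dried. Send us a few practice extracts first, so we can confirm they suit our method.

Use one anticoagulant throughout, sample at comparable times relative to calving and feeding, and separate and freeze plasma within an hour. Thaw on ice and pool 30 µL from every cow for quality control (QC).

Add 400 µL cold LC-MS grade methanol containing labelled internal standards (agree these with us) to 100 µL plasma in polypropylene tubes. Vortex for 30 seconds, hold at −80 °C for an hour, and spin at 14,000 g for 15 minutes at 4 °C. Transfer two 200 µL portions to fresh tubes, keeping one as backup. Dry without heat and store at −80 °C. Wear nitrile gloves, and avoid detergent-washed glassware and Parafilm.

Randomise cows into batches of about 20, each containing both groups. With each batch, extract three QC aliquots and one water blank. Include four extra QC extracts for instrument conditioning, plus water passed through an unused collection tube.

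Ship overnight on dry ice early in the week, with a spreadsheet listing group, parity, days in milk, batch and any haemolysis. Measure beta-hydroxybutyrate separately, as reversed phase retains it poorly. If the practice run disappoints, ask us about extracting 200 µL frozen plasma aliquots instead.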